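Recording from single neurons serves to establish how completely a receptor has been deleted from part of a mouse brain. Behaviour is a poor guide, since animals can perform normally with many neurons lacking receptor currents, possibly because the rest are enough.

Imaging protein delivery to yeast peroxisomes has a related limitation. The carrier Pex7 is present in such surplus that cargo arrives normally with about a tenth of the usual amount, and a transport mutant can pass as healthy. In neither system does success imply abundance.

**Worked case**

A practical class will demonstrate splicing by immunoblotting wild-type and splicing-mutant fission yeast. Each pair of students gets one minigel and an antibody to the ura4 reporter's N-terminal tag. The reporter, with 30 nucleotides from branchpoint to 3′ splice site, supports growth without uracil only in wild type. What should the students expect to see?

The demonstration counts on a working function to guarantee plenty of its underlying material. Functions with modest requirements give no such guarantee. Colony growth stands where task performance and cargo delivery stood, and it conceals how poorly wild type splices this intron.

Expect little or no full-length protein in either lane, perhaps with truncated protein from unspliced RNA. Students could wrongly decide that the mutation hardly matters.

Give the class two reporters, because plates and blots resolve different ranges of splicing. Beforehand, test spacings of 12, 16, 21 and 30 nucleotides in both strains. Use 30 for plates. For blots, pick an intermediate, probably 21, with a clear wild-type band that is reduced in the mutant, although both strains may grow. Include 12 as a detection control.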